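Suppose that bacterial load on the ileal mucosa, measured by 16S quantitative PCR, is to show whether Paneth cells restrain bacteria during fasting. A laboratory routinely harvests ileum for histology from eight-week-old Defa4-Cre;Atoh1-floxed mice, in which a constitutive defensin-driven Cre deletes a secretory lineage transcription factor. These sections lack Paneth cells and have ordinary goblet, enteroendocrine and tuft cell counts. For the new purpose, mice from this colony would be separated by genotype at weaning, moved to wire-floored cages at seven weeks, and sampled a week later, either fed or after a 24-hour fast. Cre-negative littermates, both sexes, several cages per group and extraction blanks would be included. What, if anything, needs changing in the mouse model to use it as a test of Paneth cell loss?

Atoh1 is needed across the secretory lineages, so my first worry would be losing goblet cells too, since less mucus could raise mucosal counts by itself. But Defa4 directs deletion to Paneth cells, and the sections show ordinary goblet, enteroendocrine and tuft counts, which answers that.

Could Paneth cells be back by the time we sample? They live for weeks and are replaced from stem cells, so a one-off deletion could wear off. This Cre is constitutive, though, and should catch new cells as they switch on the defensin. Besides, seven weeks plus one is eight, exactly the age at which ileum from this colony is known to lack them. A 24-hour fast is too short to rebuild a population that takes days to differentiate. Nor should leftover peptides matter, as gut contents move through in hours.

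Then there's the long absence of these cells, together with five weeks of housing by genotype. The flora may well diverge, and baseline load with it. Still, each genotype has its own fed group, so we can ask whether fasting changes the load differently without Paneth cells. An altered community could be part of how that happens, but that would still be a consequence of losing them. Littermates give a shared starting flora, and several cages per group let us separate genotype from cage drift.

What about the wire floors? They may stress the mice, and they reduce the eating of bedding and feces, but every group gets the same week on them. And if fasting pushes bacterial DNA down toward reagent background, the extraction blanks will show it.

So the cells are missing in the right tissue at the right age, with the other secretory lineages preserved. I'd use the model unchanged and run the experiment as planned.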